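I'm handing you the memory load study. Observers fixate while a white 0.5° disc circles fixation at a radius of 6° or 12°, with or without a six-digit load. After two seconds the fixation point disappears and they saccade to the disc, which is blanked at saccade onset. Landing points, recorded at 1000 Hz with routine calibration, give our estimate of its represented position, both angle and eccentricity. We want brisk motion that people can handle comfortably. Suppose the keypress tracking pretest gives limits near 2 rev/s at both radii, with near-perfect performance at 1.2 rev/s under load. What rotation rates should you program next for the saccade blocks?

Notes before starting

The tempting setting is 1.2 rev/s, since performance there is almost perfect under load. But a keypress only shows that people kept track of the disc, and I need their eyes to land where they represent it. That rate means about 45°/s at the inner radius and 90°/s at the outer one, which is very fast for interception.

I should follow one trial through. The saccade stops taking in new visual information roughly 100 ms before it lands, perhaps earlier. At 1.2 rev/s the disc covers 43° of its orbit in that interval. Extrapolating along the tangent would put the eye about 25% outside the circle, while averaging recent positions would pull it inside. Either could masquerade as represented eccentricity. At 0.4 rev/s, the same tangent error is only about 3%.

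Then there is what observers learn over a session. With the disc returning every 830 ms, they can settle on a favourite landing place and wait for it to come round. Endpoints would increasingly reflect a timing strategy, and the digits might alter that strategy without touching perceived position. Slower orbits make waiting less attractive. Saccadic adaptation worries me less, because blanking the disc removes the visual error that would normally drive it.

The calibration may not hold either. Rehearsing six digits dilates the pupil, and if this is a video tracker, that can shift estimated gaze by a sizeable fraction of a degree, selectively in the load condition. Slowing the disc won't cure that.

I'll program 0.2 and 0.4 rev/s at both radii. That spans roughly 7.5 to 30°/s and gives a pair matched at 15°/s across radii. I'll randomise starting phase so the fixed two-second cue doesn't favour one location, and interleave stationary targets with and without load to measure any gaze offset. I'm fairly sure 1.2 rev/s is too fast for this readout, though the best upper rate is a judgement and could be somewhat higher.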